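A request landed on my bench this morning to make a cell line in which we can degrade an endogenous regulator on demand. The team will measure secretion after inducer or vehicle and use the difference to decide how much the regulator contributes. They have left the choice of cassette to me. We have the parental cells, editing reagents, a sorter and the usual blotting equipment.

I will fuse only a linker, a minimal degron and HA. Adding a fluorescent protein could weaken the regulator enough that vehicle-treated cells already secrete like a knockdown, erasing the difference we want despite successful degradation. Without a glowing target, I will sort on transient fluorescent Cas9, genotype clones and confirm depletion by HA immunoblot. Small tags are not always harmless, so I must also check that the uninduced line matches its parent in the secretion assay itself. A response in another assay would not establish that.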